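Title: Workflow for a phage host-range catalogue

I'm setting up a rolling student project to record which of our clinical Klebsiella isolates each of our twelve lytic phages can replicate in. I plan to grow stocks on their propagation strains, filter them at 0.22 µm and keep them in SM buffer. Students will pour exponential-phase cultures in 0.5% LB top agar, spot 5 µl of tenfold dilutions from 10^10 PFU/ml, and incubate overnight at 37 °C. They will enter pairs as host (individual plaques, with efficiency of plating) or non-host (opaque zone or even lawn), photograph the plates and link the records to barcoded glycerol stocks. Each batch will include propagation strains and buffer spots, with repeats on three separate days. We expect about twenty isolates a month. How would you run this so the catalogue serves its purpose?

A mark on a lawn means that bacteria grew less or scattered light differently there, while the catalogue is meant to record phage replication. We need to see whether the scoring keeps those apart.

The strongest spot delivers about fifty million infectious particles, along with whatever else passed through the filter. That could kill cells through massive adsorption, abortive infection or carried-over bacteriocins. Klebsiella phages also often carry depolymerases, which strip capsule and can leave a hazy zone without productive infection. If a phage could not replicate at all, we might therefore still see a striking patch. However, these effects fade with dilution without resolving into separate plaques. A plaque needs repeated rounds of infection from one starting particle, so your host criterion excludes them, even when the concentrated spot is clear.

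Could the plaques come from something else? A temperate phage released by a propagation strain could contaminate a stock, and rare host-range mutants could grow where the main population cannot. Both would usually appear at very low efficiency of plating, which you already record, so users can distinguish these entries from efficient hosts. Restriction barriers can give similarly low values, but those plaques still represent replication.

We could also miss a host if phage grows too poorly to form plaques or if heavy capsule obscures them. Which entries would hide such a host? A visible plaque needs infection to spread before the lawn matures, so a phage that multiplies slowly may leave only an opaque zone at high titre. That looks just like the non-productive effects above, and repeat plates would reproduce it. Many such pairs may be true non-hosts, but entering them all that way risks omitting real replication, the very thing you are cataloguing.

I would make one change: record any zone without plaques as undetermined until it has been tested for progeny. Infect an exponential broth culture at about 0.1 phage per cell, so that new phage will stand out above the inoculum, and measure the starting titre. Shake for 24 hours at 37 °C, alongside phage in cell-free medium, phage with its propagation strain, and the isolate alone. Remove the cells and titrate on the propagation strain, where plaques can form. Do this twice independently, in duplicate. Enter a reproducible rise beyond titration error and any cell-free change as "host, amplified in broth without plaques", and otherwise enter "no amplification detected under these conditions".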